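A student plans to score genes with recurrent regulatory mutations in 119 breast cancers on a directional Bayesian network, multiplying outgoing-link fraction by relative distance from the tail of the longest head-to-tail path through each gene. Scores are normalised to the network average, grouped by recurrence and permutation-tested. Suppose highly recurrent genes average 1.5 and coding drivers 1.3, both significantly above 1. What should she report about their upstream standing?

A directional Bayesian network represents dependencies among genes as arrows running from inferred regulators to their targets, with no cycles. The outgoing-link fraction measures how much a gene sends links rather than receives them. Its relative distance from the tail measures how near it lies to the head of the longest chain passing through it. The product is therefore high for a gene that mostly sends links and sits early in its chain, and zero for a terminal target. Because both terms are proportions, a gene cannot score highly just by having many connections or belonging to a long path.

Normalising sets the network average to 1, and the permutation test asks whether a random gene set of the same size would score as highly as the observed group. Means of 1.5 and 1.3 thus represent scores 50% and 30% above average, each larger than random sampling would readily produce. Those tests compare each group with the network as a whole, so ranking the two groups against each other would take a direct comparison.

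She should report that genes with highly recurrent regulatory mutations tend to occupy upstream, regulator-like positions in the inferred network, as coding drivers do. She should give both means with their group sizes and permutation P values, describing the recurrent group's score as numerically higher. The coding drivers provide a useful benchmark, and the shared upstream tendency is consistent with the recurrently mutated genes influencing downstream expression programmes in breast cancer.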